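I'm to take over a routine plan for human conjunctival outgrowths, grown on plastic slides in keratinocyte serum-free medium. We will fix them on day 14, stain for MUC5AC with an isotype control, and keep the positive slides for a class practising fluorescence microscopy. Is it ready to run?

We are choosing cultures by their contents on one day, and contents can reflect slow exit as much as new supply. A mouse lymph node can be crowded with T cells whose multiplication is being suppressed, probably because they aren't leaving. Similarly, these outgrowths can stain and secrete, possibly from reserves, after MUC5AC message is undetectable and intact protein has mostly gone. A claim of production would need mRNA, full-size protein, and stored and released mucin followed against fresh donor cells.

That decline may well happen here, but it misleads only someone asking about synthesis. The students need stained cells to focus on, and old antigen serves for that. I'll run the plan as written and keep the slides that stain clearly above the control.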